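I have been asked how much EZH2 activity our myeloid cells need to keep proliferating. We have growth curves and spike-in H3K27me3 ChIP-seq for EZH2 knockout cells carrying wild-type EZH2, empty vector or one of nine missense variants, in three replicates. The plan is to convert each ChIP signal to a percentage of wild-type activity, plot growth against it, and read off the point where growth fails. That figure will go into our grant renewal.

The threshold will be read from the activity axis, so I first need to settle what zero means. Empty vector is tempting, but EZH1 protein can rise when EZH2 is lost and drop again when EZH2 returns, whether or not it is active. My vector cells may therefore have compensating methylation that the variant cells lack. The matching zero is a catalytically dead rescue, which we have yet to make.

Would it change the answer? If vector sits a fraction f of the way from dead to wild type, true activity a reads as (a − f)/(1 − f). Supposing f were 0.2, a threshold of 40% would go into the grant as 25%. That justifies another run.

1. I will prepare wild-type, variant, vector and dead arms together in bulk cells, alongside a control-guide arm. Y731F will be the dead construct, once I have checked our isoform's numbering.
2. I will deliver guide and rescue together, sort on the linked fluorescent marker for matched, near-endogenous expression on day 7, and harvest on day 14.
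3. Every construct, including Y731F, needs a western blot for expression and co-immunoprecipitation for PRC2 assembly. I will blot EZH1 in all arms, expecting similar levels among the rescues.
4. I will take S as spike-in-normalized signal over one fixed set of target regions, and confirm that wild type resembles control guide.
5. Within each replicate, I will calculate activity (%) = 100 × (S_variant − S_dead)/(S_WT − S_dead).
6. I will report vector separately on that scale, then plot growth against the variant scores.

Unstable or non-assembling variants get flagged, compared with vector and left off the curve, because lingering EZH1 could pass for catalysis.

Evidence for this offset is limited to one cell line, and EZH1's role is only correlative. If our vector and dead arms coincide, the existing data will serve.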